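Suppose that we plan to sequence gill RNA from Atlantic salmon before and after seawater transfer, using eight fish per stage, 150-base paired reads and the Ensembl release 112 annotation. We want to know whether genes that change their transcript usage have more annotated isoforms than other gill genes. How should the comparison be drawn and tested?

The quantity being compared is the length of a list that a program compiled. Programs sometimes keep only so many entries, and when they do, every list that would have been longer comes out the same length. Averages then fall, most of all in the group with the most long lists.

Here the lists are each gene's transcripts, and in this release they stop at ten, probably because of a technical cap, although that is unconfirmed. If a tenth of a set sat at ten, with four isoforms omitted from each on average, its mean would be 0.4 too low. The richer set would usually lose more, so we could understate a real difference or miss it.

A count of ten should therefore be read as "ten or more". First tabulate distinct transcripts per gene in the complete, unfiltered annotation to confirm where the tail ends. Stop the histogram there, mark the last bin as possibly including higher counts, and report each set's fraction in it. For the background, take genes that passed the same filters, including having at least two isoforms. Exclude ceiling genes from both sets before calculating means, which then describe only genes below ten. Finally, run a permutation Wilcoxon test stratified by expression, once without the ceiling genes and once with them tied at the top. If the conclusions differ, report that the result depends on uncertain counts.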